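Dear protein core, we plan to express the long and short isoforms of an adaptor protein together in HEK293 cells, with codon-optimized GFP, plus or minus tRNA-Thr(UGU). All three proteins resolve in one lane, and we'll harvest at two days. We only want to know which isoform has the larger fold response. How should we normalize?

Thanks for the details. The customary reference, GFP, is exposed to your treatment, and a reference that increases makes everything divided by it look less responsive. This tRNA does increase optimized GFP in HEK293 cells, even with its matching codon nearly absent. That matters when you need the true size of a response, or compare targets whose references change differently.

Your isoforms, however, share a lane and hence the very same GFP value. Suppose they rise sixfold and threefold while GFP triples. You'd calculate twofold and onefold, with the same winner by the same factor.

So go ahead with GFP. Divide each isoform by that lane's GFP band, divide treated by untreated, and compare the two across your usual replicates. Report the result as relative responsiveness. No additional reference is needed for that ranking.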